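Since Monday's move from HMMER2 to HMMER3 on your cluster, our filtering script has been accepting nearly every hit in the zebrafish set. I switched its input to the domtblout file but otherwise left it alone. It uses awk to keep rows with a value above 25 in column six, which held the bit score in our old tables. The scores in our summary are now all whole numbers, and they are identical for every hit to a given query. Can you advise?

Your script is now filtering on query length. In HMMER3's domtblout, column six is qlen, which explains why the values are whole numbers and identical for every hit to a query. Almost every query is longer than 25 positions, so nearly everything passes.

The per-domain bit score is in column 14, and the full-sequence score is in column 8. Each row describes one domain, so you most likely want `awk '!/^#/ && $14 > 25' hits.domtblout`, which also skips the comment lines. Use column 8 if your old filter judged whole proteins, but then count each protein and profile pair only once, and remember that weak domains can pass on the strength of the whole sequence.

Check any other fields that the filter and summary read. The independent domain E-value is in column 13, alignment coordinates are in 18 and 19, and envelope coordinates are in 20 and 21. With hmmsearch, column 1 is the protein and column 4 is the profile, whereas hmmscan reverses them.

The cutoff of 25 also needs checking, because HMMER2 and HMMER3 scores aren't interchangeable. For current Pfam profiles, I'd search with --cut_ga and drop the blanket cutoff, since that applies each family's curated thresholds. For your own profiles, rebuild them from the alignments with HMMER3 and choose a cutoff using known members and nonmembers. HMMER3 aligns locally, so if you previously relied on whole-domain matches, add a coverage filter using the profile coordinates in columns 16 and 17. About 70% of the profile length is a reasonable start.

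You can correct the column error by refiltering the existing files, without repeating the searches. Try a few familiar zebrafish proteins first, whose scores should now have one decimal place and vary among hits, then regenerate everything produced since Monday. Keep that small set as a test for the next upgrade.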